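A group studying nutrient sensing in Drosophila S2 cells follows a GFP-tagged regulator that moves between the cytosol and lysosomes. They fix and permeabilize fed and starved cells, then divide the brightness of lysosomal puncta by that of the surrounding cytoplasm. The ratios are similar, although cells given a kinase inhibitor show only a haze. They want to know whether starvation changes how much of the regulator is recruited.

The usual approach reads contrast in fixed cells as recruitment, but contrast also depends on what survives processing.

Let B be the bound fluorescence and C the soluble fluorescence. The living cell's targeted share is B / (B + C). If processing retains fractions b and c of these pools, the share becomes bB / (bB + cC). The bound-to-soluble ratio has been multiplied by an unknown factor, b/c.

When c is tiny, even a small bound pool dominates, so strong and weak recruitment look alike. When b is tiny, real recruitment disappears. Neither fraction need be constant across conditions, so the hazy inhibitor sample validates nothing. Imaging live sets both to one, which leads to this procedure.

1. Express the regulator at comparable, near-endogenous levels, with an independent live lysosome marker.
2. Collect live confocal images at the cells' growth temperature, about 25°C. Capture dim cytosol without saturating puncta, because both B and C must be counted.
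3. Mask lysosomes from the marker alone, starting at its image mean plus five standard deviations. Outline cells using the GFP channel mean. Inspect and adjust the masks, then keep one rule.
4. Subtract background and compute percent targeted = 100 × summed GFP in the mask / summed cellular GFP. Sample 20–30 cells per condition across independent transfections.
5. Compare starved with fed cells. The mask also encloses a fraction v of the cytosol, so the measured share is (B + vC) / (B + C). Free GFP estimates v, although a value near that baseline cannot exclude weak binding.
6. Test any functional claim separately, with the untagged endogenous regulator inactivated. A crude membrane pellet cannot identify which membrane was bound.

The algebra shows what can happen, but practical experience is mixed. Compare each condition live and processed to learn whether this regulator is affected. Until the live measurements exist, the effect of starvation is unresolved.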